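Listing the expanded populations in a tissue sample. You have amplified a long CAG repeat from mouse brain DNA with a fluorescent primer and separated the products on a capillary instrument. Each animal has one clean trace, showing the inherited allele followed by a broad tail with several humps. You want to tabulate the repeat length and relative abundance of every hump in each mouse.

Go back to the DNA before making the table, because these humps can shift and change height between PCRs. Even with 10,000 genomes added, possibly only a few long templates amplify. The evidence is limited and the cause unsettled, so measure the scatter in your own assay.

1. Amplify a few representative samples about eight times each. Reinject one product several times to gauge instrument noise alone.
2. Give every mouse at least three to five independent PCRs, run separately. Use n = (s/d)² reactions if that is more, where s is the pilot standard deviation and d is your target standard error.
3. Normalize each trace to its total area and fit Gaussians to the envelope until about 98% is explained, taking baseline width from an early tail biopsy.
4. Match peaks between reactions within a window well below their spacing.
5. Report means and standard deviations for position, height and area, together with how many reactions showed each peak.

Flag humps that come and go or disappear on averaging. If few remain, report the averaged distribution and expanded fraction.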